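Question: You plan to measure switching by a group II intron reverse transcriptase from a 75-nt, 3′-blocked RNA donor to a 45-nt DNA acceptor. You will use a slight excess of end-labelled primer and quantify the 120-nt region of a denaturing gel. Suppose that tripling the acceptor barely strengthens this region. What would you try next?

Model answer: Ribonuclease damage to the acceptor is the usual worry, but this acceptor is DNA. More important is that migration alone defines the product. Unlike molecules that migrate together are scored as one, just as folded, uncut strands pass for cleavage products in selections for self-cleaving DNA.

Here the enzyme can jump to another donor, internally or at its blocked end, and free primer can initiate at template ends. Even 120-nt cDNAs may therefore lack acceptor. They would inflate the value and could conceal a real response, falsely suggesting saturation.

I would add a no-acceptor lane and sequence the longer regions at both concentrations, with amplification that needs no acceptor sequence. I would then compare concentrations, weighting each region's intensity by the fraction of reads that run from a properly primed, complete donor copy into acceptor.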